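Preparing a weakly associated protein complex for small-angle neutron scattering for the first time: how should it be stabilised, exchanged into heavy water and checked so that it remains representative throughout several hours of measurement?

I would stabilise it through concentration and buffer choice, keeping cross-linking in reserve because it can bias the structure.

1. Measure the Kd and aim for 100 times that concentration, giving about 90% binding for an equimolar pair. Typical samples are 2 to 10 mg/mL and about 300 µL for a 1 mm cell. Excess smaller partner improves occupancy, but measure it separately too.

2. Purify by SEC, then dialyse against three changes of at least 50 volumes of D2O buffer, one overnight. Keep the vessel sealed and save the final dialysate as your blank. Remember that pD is the meter reading plus 0.4. Desalting columns are quicker for fragile samples.

3. Rehearse the full duration and temperature in D2O, which can promote aggregation. Follow it by DLS and confirm stoichiometry by analytical ultracentrifugation, since SEC dilutes weak complexes apart.

4. Spin before loading, remeasure the concentration and run near 10 °C, with dry gas to prevent condensation.

5. Collect 15 to 30 minute frames, merging only those with stable Rg and I(0). Check the mass from I(0), then repeat DLS afterwards.

If it still dissociates, titrate BS3 in an amine-free buffer, starting near 1 mM for 30 minutes, then quench, isolate the correct species by SEC and compare it with unfixed material by SAXS. BS3 usually preserves overall shape, whereas the 1% formaldehyde used on cells can aggregate purified protein within minutes.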